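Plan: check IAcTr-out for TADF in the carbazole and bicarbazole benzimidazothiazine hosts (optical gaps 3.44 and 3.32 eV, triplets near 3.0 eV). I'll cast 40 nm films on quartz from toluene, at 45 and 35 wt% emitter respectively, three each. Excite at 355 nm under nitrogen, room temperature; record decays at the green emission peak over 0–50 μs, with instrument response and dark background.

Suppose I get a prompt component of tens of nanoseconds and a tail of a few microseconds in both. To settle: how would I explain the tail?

Your 355 nm photons carry 3.49 eV, just above both optical gaps, so some will excite the host, and it is fair to ask whether the host could supply the tail. Follow one excited host molecule, though. At 35 to 45 wt% it has an emitter within roughly a nanometre, and its singlet should transfer well within a nanosecond. Any 3.0 eV triplet it forms is likewise passed downhill to the green emitter. To mislead you, many host triplets would have to escape that transfer and radiate appreciably in the green within microseconds. Their phosphorescence would instead start near 410 nm and be very weak and slow at room temperature, so that contribution should be negligible.

Once on the emitter, the excitation either radiates within tens of nanoseconds or crosses to the triplet. There it waits, protected from oxygen by the nitrogen, and with a small singlet-triplet gap it can return thermally and emit the same green light microseconds later. It could meet another triplet while waiting and annihilate, but for that to dominate you would need a high triplet density and slow thermal return. That is unlikely for a donor-acceptor emitter of this kind at modest pulse energy.

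I would explain the tail as thermally activated delayed fluorescence from IAcTr-out, through reverse intersystem crossing, with both hosts confining its triplets. The prompt component is its direct fluorescence. If you want to strengthen the assignment, the delayed spectrum should closely match the prompt one, and its intensity should scale linearly with pulse energy.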